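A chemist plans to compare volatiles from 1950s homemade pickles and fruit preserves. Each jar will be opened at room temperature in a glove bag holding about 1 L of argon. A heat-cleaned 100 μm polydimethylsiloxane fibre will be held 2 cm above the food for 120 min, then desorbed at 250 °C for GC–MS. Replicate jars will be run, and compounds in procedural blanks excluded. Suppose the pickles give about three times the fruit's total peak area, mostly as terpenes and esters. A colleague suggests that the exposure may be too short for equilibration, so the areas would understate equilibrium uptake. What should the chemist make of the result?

The chemist should accept the result: under these conditions, the pickles give about three times the extractable volatile signal of the preserves, mainly as terpenes and esters.

The comparison does not require equilibrium, because fibre uptake at a fixed time still scales with each compound's concentration, and both foods have the same exposure, temperature and geometry. Two hours is also generous for light terpenes and esters. Heavier compounds may still be accumulating, but they would lag in both sets of jars, which is unlikely to create a threefold gap. The areas describe what this nonpolar fibre collects from the headspace, and can be reported as such without a longer exposure.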